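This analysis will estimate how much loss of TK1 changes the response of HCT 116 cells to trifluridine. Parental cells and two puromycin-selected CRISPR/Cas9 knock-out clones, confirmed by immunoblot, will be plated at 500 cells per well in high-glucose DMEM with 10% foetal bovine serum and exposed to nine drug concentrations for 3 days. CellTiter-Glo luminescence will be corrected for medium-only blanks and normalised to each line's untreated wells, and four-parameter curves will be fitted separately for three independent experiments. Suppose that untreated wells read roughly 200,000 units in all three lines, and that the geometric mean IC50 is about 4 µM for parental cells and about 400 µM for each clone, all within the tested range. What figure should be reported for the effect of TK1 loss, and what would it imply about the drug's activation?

What does the light actually measure? CellTiter-Glo responds to ATP, so I am looking at the number of living cells multiplied by their ATP content. The blanks remove the medium's contribution, and each line is scaled to its own untreated wells.

Could the clones look resistant just because they divide slowly and take less trifluridine into their DNA? If TK1 loss had no effect on activation, slow growth would have to explain the whole shift. I would then expect much lower untreated signals and shallow curves. Instead, all three lines start at 500 cells and finish near 200,000 units, which argues for similar growth. A modest difference in S-phase time could remain, but it might shift the IC50 by roughly twofold, nowhere near a hundredfold. HCT 116 cells can make thymidylate de novo, so normal growth without TK1 makes sense.

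Could ATP per cell mislead me? Drug-arrested cells may enlarge and hold more ATP, making the IC50 somewhat higher than a cell count would give. That is also far too small an effect to create this separation. Both clones agree and all the IC50s lie within the tested range, so I am relying on neither a single odd clone nor extrapolation.

I would report an approximately 100-fold increase in trifluridine IC50 on TK1 loss, from about 4 µM to about 400 µM in each clone in this 3-day assay, with a confidence interval from the log ratios of the three experiments. This implies that TK1 provides the dominant route of activation in these cells and that other kinases compensate poorly. The remaining toxicity at hundreds of micromolar could reflect inefficient phosphorylation by another enzyme or effects that need no phosphorylation, so I would not convert the ratio into a claim that TK1 performs exactly 99% of the activation.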